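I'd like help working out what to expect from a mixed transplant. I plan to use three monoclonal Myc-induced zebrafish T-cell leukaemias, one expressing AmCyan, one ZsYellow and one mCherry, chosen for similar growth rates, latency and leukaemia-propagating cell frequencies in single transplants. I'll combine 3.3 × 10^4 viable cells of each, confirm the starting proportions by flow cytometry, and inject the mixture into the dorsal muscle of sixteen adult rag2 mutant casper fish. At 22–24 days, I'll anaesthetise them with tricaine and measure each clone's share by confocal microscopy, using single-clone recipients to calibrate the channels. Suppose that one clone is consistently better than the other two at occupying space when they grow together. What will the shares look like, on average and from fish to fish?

Your calibration fish contain one colour, whereas the experimental fish contain three, so the first question is whether the calibration transfers. Brightness and bleed-through should carry over at fixed, unsaturated settings. Depth effects cancel less well, because tissue attenuates cyan more than red. However, mimicking a twofold advantage would require a roughly twofold residual error, which is unlikely if you compare similar, shallow depths in casper fish. Measure calibrated signal or resolved cells in single sections, since projections can make intermingled clones all appear to fill the same area.

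Chance engraftment could also obscure the advantage if each clone had only a few founders. But even at an illustrative propagating-cell frequency of one in a thousand, 33,000 cells supply about 33 founders, with roughly 17% sampling variation. That would scatter the shares without usually overturning a substantial advantage. Matching growth in single transplants doesn't force equal shares under competition.

I would expect the better clone to average clearly above one third and to be the largest in most of the sixteen fish, with the other two reduced but generally still present. Its exact share will vary and depends on the size of its advantage, so it needn't exceed half. The repeated success of the same colour distinguishes this from neutral drift, which would give different winners and averages near one third.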